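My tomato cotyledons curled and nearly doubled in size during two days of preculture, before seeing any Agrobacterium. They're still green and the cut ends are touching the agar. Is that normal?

Yes, that's normal. Healthy tomato cotyledons expand and curl on preculture medium, and green tissue with the cut ends on the agar is just what you want. Go ahead and inoculate today.

1. Soak them for 10 to 15 minutes in Agrobacterium at an OD600 of about 0.3 to 0.5, or follow your usual protocol. Lift them from underneath, because swollen cotyledons bruise easily.
2. Blot on sterile paper and cocultivate for two days in the dark at 22 to 25 °C.
3. Move them to selection, settling the cut ends gently onto the agar without forcing the blades flat.

They will keep growing, so leave about a centimetre between them and reseat any that lift off, since poor contact encourages escapes.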